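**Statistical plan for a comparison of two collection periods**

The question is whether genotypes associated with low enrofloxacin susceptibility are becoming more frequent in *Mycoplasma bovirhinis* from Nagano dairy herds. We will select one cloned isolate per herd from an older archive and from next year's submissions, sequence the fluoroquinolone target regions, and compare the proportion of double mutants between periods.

**Loci.** Isolates from both periods will be typed at gyrA, parC and the divergent homolog parC′. Most Japanese field isolates carry parC′, and roughly half of double mutants have their Ser80 substitution there alone. Typing only gyrA and parC would understate prevalence and conceal any rise or fall in that group.

**Measurements.** Each locus will be amplified from log-phase culture DNA with its own specific primer pair, then purified and sequenced with the same primers. Runs will include PG43T for parC, HAZ2616 for parC′ and a water control. Positions will follow *E. coli* numbering, in which GyrA 83 and ParC 80 correspond to type-strain residues 141 and 87.

**Classification.** A wild-type parC result will not settle an isolate's category. When GyrA Ser83 is altered, a ParC′ Ser80 substitution goes with enrofloxacin MICs of about 8 µg/mL or above, whereas the GyrA change alone goes with lower values.

**Primary comparison.** We will report the difference between periods, with a 95% confidence interval, in the proportion of isolates combining a GyrA Ser83 substitution with a Ser80 substitution in ParC, ParC′ or both.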